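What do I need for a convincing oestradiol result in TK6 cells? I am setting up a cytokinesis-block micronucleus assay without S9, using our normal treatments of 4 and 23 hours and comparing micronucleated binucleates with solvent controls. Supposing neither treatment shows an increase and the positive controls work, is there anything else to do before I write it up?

Most people would first push the concentration up to the cytotoxicity limit. That won't help here, because oestradiol stays negative in TK6 on both schedules at up to about 50% cytotoxicity. What changes the answer is time: after 48 hours of exposure, it is positive at 40 µM and higher.

Set up solvent controls and a series spanning 40–60 µM, and leave the compound on for 48 hours. Wash it out, culture for another 23 hours with cytochalasin B at 4.5 µg/ml, then harvest and score as usual. Expect only a little more toxicity than at 23 hours.

Check that in matching cultures without cytochalasin B. Relative population doubling is 100 × treated doublings/control doublings, and it should remain above about 50%.

I wouldn't do this for every negative compound, since we don't know how often long exposures wrongly flag non-carcinogens. Your normal pair remains the default when nothing hints at a delayed effect. For oestradiol, run the 48-hour arm before you write "negative".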